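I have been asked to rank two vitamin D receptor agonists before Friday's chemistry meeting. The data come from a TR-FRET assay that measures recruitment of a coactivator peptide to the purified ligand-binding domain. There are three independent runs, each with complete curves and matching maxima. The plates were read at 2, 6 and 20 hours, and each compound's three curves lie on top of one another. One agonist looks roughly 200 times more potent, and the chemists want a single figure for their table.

The curves overlap from 2 to 20 hours, and that settles my main question about a gap this wide. I would hesitate if I had one endpoint from an accumulating cellular signal, such as secreted luciferase. There, a slow agonist can go on gaining apparent potency after a fast one has settled, so the ratio can move by tenfold or more with the hour of reading. I would then need early and late curves, along with an onset comparison at equally effective doses.

Here the signal reflects how much complex is present in a purified mixture, and neither curve moves over a tenfold span of incubation. Even the dilute wells of the stronger compound have equilibrated, so further timing experiments would add nothing.

I will fit the 2-hour data, subtract the stronger compound's log EC50 from the weaker one's within each run, and average the three differences. Taking antilogs of that mean and its 95% confidence limits gives the chemists their figure, which I will label as relative potency for coactivator recruitment.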